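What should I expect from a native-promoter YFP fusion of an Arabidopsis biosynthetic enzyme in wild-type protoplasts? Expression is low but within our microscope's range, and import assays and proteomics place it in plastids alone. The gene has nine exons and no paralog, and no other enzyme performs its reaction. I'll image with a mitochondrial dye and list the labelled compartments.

Listing locations for a weakly expressed protein brings one trap to mind. When an abundant, redundant paralog is present, a compartment can go undetected even with sensitive imaging, although nobody knows how. One then compares wild type with the paralog's knockout, and tries a strong promoter too.

That trap requires a paralog, however, and your enzyme has neither a relative nor a substitute. There is nothing to knock out, and wild type is the right background.

Expect modest plastid fluorescence, in line with the existing evidence. Image about a day after transfection, set background from dye-only cells, check overlap in single sections, and list what you detect.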